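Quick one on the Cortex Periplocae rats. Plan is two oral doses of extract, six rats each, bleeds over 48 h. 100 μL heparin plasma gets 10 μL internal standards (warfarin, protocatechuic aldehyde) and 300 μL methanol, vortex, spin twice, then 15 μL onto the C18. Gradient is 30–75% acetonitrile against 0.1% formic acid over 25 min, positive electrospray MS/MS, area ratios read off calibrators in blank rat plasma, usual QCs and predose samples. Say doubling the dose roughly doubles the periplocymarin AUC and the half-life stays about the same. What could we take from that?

The interpretation rests on a ratio of AUCs, so an analytical error matters mainly if it differs between doses or changes along the concentration curve.

Methanol precipitation leaves phospholipids and other plasma components that can alter electrospray response, and neither internal standard is close enough to periplocymarin to guarantee correction. However, calibrators prepared in rat plasma experience much the same suppression as the samples, and any shared proportional error cancels from both the AUC ratio and the half-life. To disguise a true threefold rise as a doubling, the high-dose samples would need about a third more signal loss than the low-dose samples. Absorbed extract constituents could differ with dose, but they are likely to be minor beside the plasma background, and the 25-minute gradient reduces co-elution. A bias of that size is unlikely.

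The origin of the periplocymarin also deserves thought. The extract contains periplocin, which yields periplocymarin on losing glucose, notably through gut bacterial activity. The same loss in the ion source could imitate periplocymarin, but the more polar periplocin should elute well ahead of it on this gradient. Conversion within the rat is real exposure and does not invalidate the AUC. It does mean that the effective periplocymarin dose is unknown and that the terminal slope may partly reflect continuing formation and absorption.

The result would support approximately dose-proportional periplocymarin exposure after oral extract over this twofold range, with no evident saturation of the processes governing that exposure. The AUC ratio should be reported with its confidence interval, since six rats per dose could miss modest nonlinearity, and the half-life should be described as an apparent terminal half-life. It would not establish linearity at higher doses, or the clearance and bioavailability of pure periplocymarin.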